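To count the virus genomes that begin replicating in a plant cell, researchers supply two fluorescent versions and see how many cells show both colours. The simple calculation presumes an even contribution. When one colour dominates, as it can for unexplained reasons, mixed cells become scarce and the calculation reports too few founders.

A small drought trial can mislead in a related way. Taking a thinly supported report of total lethality at its word, the experimenter counts every surviving plant as rescued, although some would have survived untreated. Each analysis turns an unchecked premise into an apparent discovery.

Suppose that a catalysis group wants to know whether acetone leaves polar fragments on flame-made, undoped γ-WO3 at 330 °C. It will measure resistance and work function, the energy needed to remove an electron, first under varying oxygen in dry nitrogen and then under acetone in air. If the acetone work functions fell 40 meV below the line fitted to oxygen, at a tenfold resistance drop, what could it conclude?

Here the premise, like even colours or certain death, is that oxygen changes only the surface's electrical barrier, called band bending. The discovery would be a layer of dipoles, inferred from whatever the line leaves unexplained. Yet a reference slope only about a quarter too small could create the entire gap, and send the group hunting for fragments that aren't there.

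On this oxide, oxygen cannot be presumed to provide that slope. Resistance and work function can be related non-monotonically, possibly because oxygen adsorbed as molecules contributes dipoles itself. More controls help a drought trial, but more points won't straighten such a curve.

The gap alone therefore establishes no fragments. The group should check that both signals rise reversibly with oxygen, with log resistance linear in work function, and otherwise withdraw the line. The acetone series, at constant oxygen, can still be log-linear and should be fitted separately. Roughly 120 meV per resistance decade is consistent with ordinary barrier control, although a proportional dipole effect could hide within the slope. Any dipole shift should be given as a range over plausible references, with spectroscopy sought before fragments are claimed.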